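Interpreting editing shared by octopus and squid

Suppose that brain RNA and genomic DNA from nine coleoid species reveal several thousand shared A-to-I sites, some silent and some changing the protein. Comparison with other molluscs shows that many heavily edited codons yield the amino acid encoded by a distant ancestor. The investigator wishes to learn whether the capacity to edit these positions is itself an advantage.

Keep every site, and test for the substitutions that mere compensation requires. Ancestry cannot decide, because adaptive editing also needs a tolerated G.

Multiply the strongly edited synonymous count by the recoding-to-synonymous ratio among weakly edited sites. If editability is worthless, this caps the strong recoding sites preferring A, and the remainder prefer G. Multiply these classes by the background nonsynonymous and synonymous A-to-G rates, respectively, and add. Significantly fewer observed substitutions support adaptation collectively.

Published findings conflict, so vary the species and the rule for calling ancestral editing, always withholding the tested descendant.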